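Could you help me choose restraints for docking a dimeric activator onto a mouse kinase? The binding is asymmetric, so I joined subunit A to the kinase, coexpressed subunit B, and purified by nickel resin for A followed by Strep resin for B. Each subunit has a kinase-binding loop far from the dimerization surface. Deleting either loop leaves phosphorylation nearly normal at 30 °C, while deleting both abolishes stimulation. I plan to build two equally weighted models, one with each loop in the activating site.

Hold off on those weights, because your data also fit a model in which only A's loop works within the complex. That loop may help hold everything together. Without it, B can leave after purification and form wild-type BB dimers, which might activate the kinase from solution.

First, remake the wild type and all three deletions. Check early and late Strep fractions on a gel, since doubly tagged BB elutes later. Keep early fractions with equimolar chains, gel-filter cold and use them promptly.

Most importantly, run each construct through size exclusion with multiangle light scattering at 30 °C in kinase buffer. Look for BB and for material near twice the intended mass. Then repeat the assays beside kinase alone and unjoined mixtures.

Let stability determine your restraints. If only the B deletion stays whole and active, A's loop is sufficient, so model that contact and take no restraint from the A deletion. If both stay whole without swapping subunits, compare their rates directly and keep both models.

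Finding BB would not prove rescue. Titrate wild-type dimer into the double deletion to see whether it is plausible.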